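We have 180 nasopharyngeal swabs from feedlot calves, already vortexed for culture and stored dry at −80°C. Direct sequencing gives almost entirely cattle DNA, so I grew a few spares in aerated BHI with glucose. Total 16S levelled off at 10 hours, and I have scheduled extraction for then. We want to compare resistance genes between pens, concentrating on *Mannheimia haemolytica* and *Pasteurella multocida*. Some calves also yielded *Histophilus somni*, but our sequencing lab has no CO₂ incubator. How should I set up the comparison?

Settle the harvest time first, because a poorly covered genome can appear to lack resistance genes. Total 16S mostly follows the dominant bacteria. *M. haemolytica* tends to level off around 8 hours, while *P. multocida* and *H. somni* can keep rising until about 14.

Keep *H. somni* in the survey. Despite its need for CO₂ and supplements in pure culture, it can increase from frozen swabs in your broth.

1. Select spare swabs that were culture-positive and culture-negative for each species.
2. Incubate each head separately in 14 mL of BHI with 1% glucose at 35°C, stirring vigorously under an air-permeable seal.
3. Pellet 1 mL at 0, 8, 10, 12, 14 and 16 hours. Extract DNA and run the three species assays and 16S qPCR.
4. With equal DNA input, read copy numbers as shares of total DNA. Correct for dilution and yield if you want copies per milliliter.
5. Plot each species with positives and negatives apart, and check that they separate. A pooled median can fall while the few positives climb.
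6. Harvest the survey swabs when the targets are jointly highest in the positives. Expect about 14 hours, but follow your curves, since the evidence for that timing is thin, especially for *H. somni*.
7. After sequencing, divide the bases assigned to each species by its genome size to obtain coverage. Where this is only a few fold, as it may be for *P. multocida*, score missing genes as undetermined.
8. Set a detection cutoff for each species, because negatives also yield reads, and validate it on separate swabs.

Then compare pens by the proportion of adequately covered samples in which each gene is detected, reporting how many were undetermined. Growth in broth distorts the community, so read counts cannot tell you the original abundance in a calf.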